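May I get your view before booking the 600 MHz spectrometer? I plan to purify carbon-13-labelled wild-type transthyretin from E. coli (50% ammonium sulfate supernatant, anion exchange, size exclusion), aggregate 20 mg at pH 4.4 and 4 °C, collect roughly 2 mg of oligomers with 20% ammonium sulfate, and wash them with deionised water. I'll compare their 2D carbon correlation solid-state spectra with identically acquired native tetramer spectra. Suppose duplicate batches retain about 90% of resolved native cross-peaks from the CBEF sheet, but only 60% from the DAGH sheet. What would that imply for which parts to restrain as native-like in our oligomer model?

Let's draw the mass balance first. We start with 20 mg and collect about 2 mg, so most of the protein stays behind. Could native tetramer come down with the oligomers and lend them its spectrum? Carrying over roughly 0.5 mg would make up a quarter of our sample, so the question matters.

Now we look back at the purification. Native transthyretin stayed soluble in 50% ammonium sulfate, and we are collecting at only 20%. Solubility may be lower at pH 4.4, but that is a wide margin, and the water wash should remove soluble tetramer trapped in the pellet. We also have an internal check. Tetramer would contribute peaks from both sheets, so enough of it to supply nearly all the CBEF peaks should fill in the DAGH peaks too. Instead, 40% of those are gone from their native positions. Substantial contamination is therefore unlikely, and it would not explain the contrast.

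Next we ask what a lost peak means. It can move because the conformation or packing changed, or fade because of motion or heterogeneity. A general drop in sensitivity should affect both sheets fairly similarly, so 90% against 60% in duplicate batches points to a local change in DAGH. It does not tell us that 40% of that sheet has unfolded, so we map the changes onto the structure residue by residue.

For the model, we would restrain CBEF as a largely native-like core, leaving its few changed sites free. We would treat DAGH as partly perturbed, with soft local restraints where runs of residues retain their native peaks and no native restraints where peaks move or vanish. Retained cross-peaks between strands give us the best grounds for fixing native strand pairing. The plan supports that comparison, so we can book the spectrometer.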